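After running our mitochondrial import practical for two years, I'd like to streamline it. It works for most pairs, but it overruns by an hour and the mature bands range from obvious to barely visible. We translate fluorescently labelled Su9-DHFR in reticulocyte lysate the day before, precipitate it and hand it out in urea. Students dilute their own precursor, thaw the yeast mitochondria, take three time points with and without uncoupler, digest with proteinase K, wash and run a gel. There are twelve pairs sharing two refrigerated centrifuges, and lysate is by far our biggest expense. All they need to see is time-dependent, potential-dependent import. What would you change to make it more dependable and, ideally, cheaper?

I'd replace the lysate with His-tagged Su9-DHFR made in E. coli, dye-labelled and frozen in single-use aliquots in 8 M urea. One prep should last years. Pilot it first, and if purification isn't practical, pool your translations, halve the reaction volumes and hand out undiluted lysate. Precipitation and urea can weaken Su9-DHFR import, probably by removing the lysate's targeting factors, so compare both forms before class.

Drop the proteinase K and wash, since the mature band already shows import. Give each pair four tubes: 2, 5 and 15 minutes, plus 15 minutes with uncoupler. Stop on ice with uncoupler, then spin once in two class batches.

The variability probably comes from thawing and dilution. Have a demonstrator thaw the mitochondria just before use and dispense them in complete buffer. Students should add precursor straight from the stock and mix immediately, diluting at least fiftyfold if it's in urea. Precast gels will save more time.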